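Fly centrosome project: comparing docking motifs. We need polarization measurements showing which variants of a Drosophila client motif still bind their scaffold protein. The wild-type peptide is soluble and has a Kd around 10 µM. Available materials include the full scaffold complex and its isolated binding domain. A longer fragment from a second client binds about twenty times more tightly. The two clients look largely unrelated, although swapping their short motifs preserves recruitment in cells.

1. Treat the second client as a likely user of the same site. Interchangeable motifs matter more here than overall similarity.
2. Order its fragment labeled, with the tested boundaries intact, and order wild type and all variants unlabeled. Labeling those weak binders would give small signals, consume scaffold, and risk insolubility.
3. Centrifuge the tracer and measure how much stays dissolved, because no peptide is guaranteed to tolerate a dye.
4. Determine its Kd with the isolated domain, since segments of the full complex may mask the site.
5. Use total protein P = Kd × f/(1 − f) + f × L, with fraction bound f near 0.5 and total tracer L. Extra protein makes competitors appear weaker.
6. Titrate unlabeled wild type to about 200 µM, twenty times its expected inhibition constant. Continue only if polarization drops sigmoidally toward that of free tracer, which establishes competition and your positive control.
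7. Titrate the variants and fit the full competitive equilibrium, as IC50 overstates inhibition constants. Check the ranking by calorimetry, allowing that absolute values may differ.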